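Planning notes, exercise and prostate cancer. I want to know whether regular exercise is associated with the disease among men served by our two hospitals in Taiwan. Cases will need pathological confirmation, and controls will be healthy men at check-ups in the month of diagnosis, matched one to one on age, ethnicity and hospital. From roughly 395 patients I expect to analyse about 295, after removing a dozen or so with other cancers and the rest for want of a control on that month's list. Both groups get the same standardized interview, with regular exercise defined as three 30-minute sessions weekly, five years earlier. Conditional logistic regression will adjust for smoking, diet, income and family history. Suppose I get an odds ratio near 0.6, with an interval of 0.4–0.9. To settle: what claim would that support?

I am losing about a quarter of my patients, so I should ask whether those remaining have unusual exercise habits. Most drop out because that month's list contains no match, which depends on age, ethnicity, hospital and timing. Within those strata, availability should have little to do with a patient's exercise. To produce 0.6 from nothing, with roughly 30% of retained cases exercising against 42% of controls, nearly 80% of the excluded men would have to be exercisers. That is implausible. The losses mainly cost precision and coverage of hard-to-match groups, probably the oldest men.

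I take the source of the controls more seriously, since men attending check-ups may be more active than other men these hospitals serve. They would need an excess of roughly twelve percentage points to explain everything. Adjusting for income, smoking and diet should absorb part of any excess, and cases detected through PSA testing share some of the same health-seeking behaviour. Some exaggeration is still plausible, and my confidence interval does not include it, so I should name the comparison group and avoid claiming protection.

I could claim that, among matched men at these two hospitals, reported regular exercise five years earlier was associated with about 40% lower adjusted odds of prostate cancer, comparing patients with healthy check-up attendees. The interval is compatible with odds roughly 10% to 60% lower. That supports an inverse association in this setting, without showing that taking up exercise prevents the disease.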